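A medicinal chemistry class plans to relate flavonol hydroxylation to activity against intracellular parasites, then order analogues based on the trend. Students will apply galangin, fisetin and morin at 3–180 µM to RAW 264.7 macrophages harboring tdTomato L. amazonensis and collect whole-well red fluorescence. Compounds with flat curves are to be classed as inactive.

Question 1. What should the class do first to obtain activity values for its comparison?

It should measure potency by counting stained amastigotes. These aglycones increase background at tens of micromolar, flattening the fluorescence curve even when parasites are disappearing. A trend built on those curves could point to the wrong analogues.

Question 2. How do counts become comparable potencies?

Treat infected chamber-slide cultures for 48 hours, stain with Diff-Quik, and examine 200–500 macrophages per culture, including untreated infected controls. The index is the percentage infected times amastigotes per infected macrophage. Fit 100 × (1 − treated index/control index) by nonlinear regression, listing the IC50 as above 180 µM if inhibition stays under half. Add CC50/IC50 for the same exposure, since galangin and fisetin also harm the host cells.

Question 3. Can any fluorescence values be kept?

Yes, they can at doses where identically handled uninfected cells show negligible extra signal over vehicle, relative to the parasites. If those doses give no IC50, they supply percent inhibition only. The scant evidence on washing and blank subtraction shows no rescue of the others. The class should choose its analogues from the counts.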